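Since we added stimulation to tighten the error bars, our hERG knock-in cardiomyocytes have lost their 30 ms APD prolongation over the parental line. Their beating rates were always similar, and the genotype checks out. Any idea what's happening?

Most likely you're pacing away the phenotype. Capture means outrunning the cells' own rhythm, and prolongation from reduced IKr typically shrinks at fast rates. Also, if the variant speeds hERG deactivation, spontaneous beats may start more depolarised, altering other channels' availability, and a stimulus pre-empts that drift. Since the spontaneous rates matched, your original 30 ms is unlikely to have been a rate artefact.

To check, record the same preparations unpaced without holding current, then at the slowest rate that captures, then at 1.5 and 2 Hz, allowing a minute or two at each, and finally unpaced again. If the gap closes with speed and reopens afterwards, plot APD90 against cycle length.

If it vanishes even barely above the intrinsic rate, compare the voltage just before the upstroke, since maximum diastolic potential can look normal. A slower spontaneous upstroke and a depolarised take-off that normalises with pacing suggest the diastolic mechanism. It's unproven, so corroborate with hERG deactivation kinetics.

Confirm 1:1 capture in each line, since fast pacing selectively loses long-APD cells, and check that the artefact isn't being read as the upstroke. Use biphasic pulses of 2 to 5 ms at about 1.2 to 1.5 times threshold. If the gap is missing before you stimulate, compare differentiation batch, cell age and bath temperature with the earlier runs.

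Should the cells beat too fast for pacing near 1 Hz, try about 1 µM ivabradine in both lines, bearing in mind that it alters diastolic drift and blocks hERG at low micromolar concentrations. Either way, report spontaneous APD at matched rates alongside the paced data.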